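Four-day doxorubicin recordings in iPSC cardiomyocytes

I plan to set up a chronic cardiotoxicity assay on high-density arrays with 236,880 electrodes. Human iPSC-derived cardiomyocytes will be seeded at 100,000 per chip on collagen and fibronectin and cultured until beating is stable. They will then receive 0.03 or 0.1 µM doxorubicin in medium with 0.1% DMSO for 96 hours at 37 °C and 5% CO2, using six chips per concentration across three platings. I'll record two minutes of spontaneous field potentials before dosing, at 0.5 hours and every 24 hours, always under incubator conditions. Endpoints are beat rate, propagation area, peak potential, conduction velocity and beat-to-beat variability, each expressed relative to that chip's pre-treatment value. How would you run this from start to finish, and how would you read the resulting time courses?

I first wonder whether the solvent could weaken beating over four days. At 0.1%, DMSO is about 14 mM and is generally well tolerated by these cells, so I would not expect it to mimic progressive electrical failure. Maturation and changing adhesion to the coating can shift signals modestly, though, and baseline normalisation leaves that drift in. Matched vehicle chips cover both effects.

Feeding also changes temperature, pH and nutrients, which can transiently alter beat rate. That matters at 0.5 hours, but little when I record a day after feeding. Finally, doxorubicin is light sensitive and is taken up by cells and surfaces. With fixed volumes, darkness and regular renewal, I would expect losses to affect apparent potency without reversing the dose order.

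I would run the assay with six vehicle chips alongside, placing two chips per condition in each plating. After confirming a confluent, synchronous sheet with stable readings on successive days, I would record baseline, dose in pre-equilibrated medium, and take each daily recording before renewing drug and medium. I would keep detection thresholds fixed, compare each chip's baseline ratio with vehicle at the same time, and finish with imaging and a viability stain. I expect little drug effect at 0.5 hours, followed over days by falling peak potential, propagation area and conduction velocity, earlier and more strongly at 0.1 µM, while 0.03 µM may change little. Variability may rise, and rate may move either way. I would read that progressive, concentration-dependent separation as cumulative cardiotoxicity, scoring arrested chips as arrests with velocity undefined.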